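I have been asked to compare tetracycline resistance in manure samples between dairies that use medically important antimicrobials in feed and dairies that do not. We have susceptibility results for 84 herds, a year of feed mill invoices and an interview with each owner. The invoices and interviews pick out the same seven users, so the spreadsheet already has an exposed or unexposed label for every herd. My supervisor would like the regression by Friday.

Ordinarily I would accept labels that two sources support, but these two share a blind spot. Premixes bought from a veterinarian bypass the mill, and owners may leave them out of interviews. Perhaps half the real users are sitting in my unexposed group, blurring the comparison, although that fraction rests on thin evidence. Before modelling, I will request prescriptions and sales records from every practice serving these herds, trace each prescription to a delivery, a clinic sale or no purchase, and relabel the additional buyers, asking whether they fed the product. Until then, seven is a minimum.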